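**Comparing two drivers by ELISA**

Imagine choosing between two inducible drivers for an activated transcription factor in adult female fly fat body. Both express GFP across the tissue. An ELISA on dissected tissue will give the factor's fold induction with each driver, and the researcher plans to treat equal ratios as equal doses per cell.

An ELISA averages over cells, and uniform GFP does not establish uniform induction of anything else. Activated AOP, for example, concentrates strongly in only about a quarter of fat body nuclei under a driver with even GFP. If the other cells remain at baseline, the responders' increase is roughly four times the average increase.

For each driver, immunostain the factor in several induced and uninduced flies, measure every DAPI-marked cell, and count the responders. Treat the drivers as equivalent per cell only when their responding fractions and intensity distributions also match.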